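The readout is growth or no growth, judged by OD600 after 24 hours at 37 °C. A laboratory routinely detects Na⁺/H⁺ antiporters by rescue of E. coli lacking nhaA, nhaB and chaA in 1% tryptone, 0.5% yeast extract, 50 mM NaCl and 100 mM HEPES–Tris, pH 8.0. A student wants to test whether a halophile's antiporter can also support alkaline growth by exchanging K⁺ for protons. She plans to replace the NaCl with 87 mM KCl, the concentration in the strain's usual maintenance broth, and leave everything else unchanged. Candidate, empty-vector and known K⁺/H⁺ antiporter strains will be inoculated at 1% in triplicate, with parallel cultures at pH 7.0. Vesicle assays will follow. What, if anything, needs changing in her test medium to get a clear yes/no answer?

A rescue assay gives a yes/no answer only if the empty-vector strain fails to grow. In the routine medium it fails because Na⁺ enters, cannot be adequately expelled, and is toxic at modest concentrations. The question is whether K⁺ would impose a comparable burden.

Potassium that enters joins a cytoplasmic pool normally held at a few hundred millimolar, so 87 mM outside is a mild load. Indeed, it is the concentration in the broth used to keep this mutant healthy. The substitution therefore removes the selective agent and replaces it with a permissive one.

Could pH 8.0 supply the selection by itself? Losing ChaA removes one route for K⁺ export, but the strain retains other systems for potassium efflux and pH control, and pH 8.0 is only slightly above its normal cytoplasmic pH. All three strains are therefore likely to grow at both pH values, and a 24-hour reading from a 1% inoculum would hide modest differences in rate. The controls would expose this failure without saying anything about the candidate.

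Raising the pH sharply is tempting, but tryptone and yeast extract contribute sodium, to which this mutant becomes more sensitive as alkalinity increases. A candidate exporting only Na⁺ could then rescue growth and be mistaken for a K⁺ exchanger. The other variable is potassium, and it is worth asking whether the supplement actually helps the host. Any remaining transporter that exchanges K⁺ for protons could use a plentiful supply to acidify the cytoplasm. Withholding KCl might remove that protection, while an efficient cloned antiporter could manage on the potassium in tryptone and yeast extract.

First principles cannot establish that such a window exists. It has been observed experimentally that, at pH 8.0 without added KCl, empty-vector cells tend to fail while those carrying a K⁺/H⁺ antiporter grow. Keeping the KCl and moving to pH 8.5 can stop true positives as well. The evidence covers few transporters, and the explanation involving host exchangers is unproven.

I recommend leaving out both NaCl and KCl. She should use 1% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0, and read at 24 hours. Her planned controls will show whether this works with her ingredients: every strain should grow at pH 7.0, and at pH 8.0 the known antiporter should grow while the empty vector fails. Adding a strain with a Na⁺-specific antiporter, which should also fail, would guard against rescue through background sodium.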